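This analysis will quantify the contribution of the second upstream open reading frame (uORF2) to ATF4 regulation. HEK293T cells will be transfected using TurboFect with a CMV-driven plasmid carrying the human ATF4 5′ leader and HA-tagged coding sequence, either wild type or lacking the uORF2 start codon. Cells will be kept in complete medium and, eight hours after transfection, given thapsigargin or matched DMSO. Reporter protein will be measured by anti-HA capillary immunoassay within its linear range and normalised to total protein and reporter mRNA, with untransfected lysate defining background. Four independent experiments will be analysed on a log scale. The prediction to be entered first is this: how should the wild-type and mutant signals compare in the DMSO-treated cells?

Your two plasmids share a promoter and should produce similar transcripts, so the main divergence comes during translation. I take uORF2 to mean the conventional inhibitory frame overlapping the ATF4 start. After translating short uORF1, some small subunits resume scanning. In complete medium they quickly reacquire ternary complex, initiate at uORF2 and pass the ATF4 start out of frame, making no HA-tagged product. Without the uORF2 start codon, many of them reach ATF4 instead.

Transfection could itself raise eIF2α phosphorylation and partly induce the wild type. To erase the difference, though, it would have to make nearly all these ribosomes bypass uORF2, which even deliberate stress generally does not achieve. Routine transfection of well-fed HEK293T cells might narrow the gap, but is unlikely to close it. A clear wild-type response to thapsigargin would confirm that the baseline remains repressed.

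The RNA could also be lost unequally, since uORF2 translation can promote nonsense-mediated decay. That would increase the mutant's raw protein advantage, but your normalisation to reporter mRNA accounts for it, provided plasmid DNA is removed before measurement.

Once made, ATF4 is rapidly degraded and largely nuclear, so some will be lost to the proteasome and some could remain in the pellet after gentle lysis. However, the mutation lies upstream of the coding sequence, and both constructs make the same tagged protein. Turnover, extraction and antibody recognition should therefore be similar, whereas cancelling the effect would require severalfold greater loss from the mutant. Endogenous ATF4 has no tag and adds no signal.

I would enter the prediction that, in DMSO, the mutant gives substantially more HA signal per unit of reporter mRNA than the wild type, with five- to tenfold as a rough estimate. The wild type should be low, and the mutant already derepressed without thapsigargin.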